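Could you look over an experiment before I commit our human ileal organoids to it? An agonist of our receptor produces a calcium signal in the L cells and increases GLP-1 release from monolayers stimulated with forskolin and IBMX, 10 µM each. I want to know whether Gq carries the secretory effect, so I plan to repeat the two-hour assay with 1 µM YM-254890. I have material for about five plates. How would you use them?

Spend the first plate choosing a stimulus that YM leaves alone. In mouse GLUTag cells, YM itself reduces forskolin/IBMX-evoked release, even at 100 nM, which can mimic loss of an agonist's boost. Release evoked by 300 nM phorbol 12-myristate 13-acetate (PMA) is spared. That evidence comes from one cell line, so your organoids need their own check.

1. Find the lowest YM concentration that nearly abolishes the agonist's calcium signal, beginning around 100 nM with 15–30 minutes of pretreatment.
2. Without agonist, test buffer, 300 nM PMA, 50 mM KCl and forskolin/IBMX, each with and without YM.
3. Choose a stimulus that raises release and is unaffected by YM. PMA is the first candidate. Confirm that your agonist's boost remains visible with it.
4. Run basal, stimulus-only and stimulus-plus-agonist wells under vehicle and YM in independent cultures, including receptor-negative cultures if available.
5. Within each pretreatment, calculate 100 × (stimulus plus agonist / stimulus only − 1).

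A smaller boost under YM supports Gq involvement, provided raw stimulus-only release holds steady.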